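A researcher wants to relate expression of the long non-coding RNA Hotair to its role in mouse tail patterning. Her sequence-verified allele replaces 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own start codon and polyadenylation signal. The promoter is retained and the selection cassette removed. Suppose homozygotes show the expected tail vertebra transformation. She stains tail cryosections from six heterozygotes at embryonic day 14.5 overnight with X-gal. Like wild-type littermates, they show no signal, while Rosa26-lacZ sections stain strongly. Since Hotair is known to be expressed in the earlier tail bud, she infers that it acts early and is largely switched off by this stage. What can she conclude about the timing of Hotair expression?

The inference depends on blank sections meaning that little Hotair is present. Six embryos make an unlucky specimen unlikely, and the Rosa26 sections show that the staining chemistry works. The selection cassette is gone, so it cannot be silencing the locus. Heterozygosity costs only about twofold in signal, which matters only if the reporter is already near its detection limit.

It could well be near that limit. A regulatory RNA may function at a few copies per cell. Five reporter transcripts, each translated twenty times an hour, would supply about 600 β-galactosidase tetramers in a day, which overnight staining might reveal. But that assumes they behave like ordinary messenger RNA. Here lacZ follows the start of a non-coding exon that was never selected to serve as a translation leader. Its own start codon and polyadenylation signal do not guarantee efficient export or initiation, and a tenfold to hundredfold penalty would leave only tens of enzymes or fewer. Strong Rosa26 staining says little about sensitivity in that range. The 2.3 kb deletion could also have removed regulatory elements that the retained promoter needs.

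Does anything show that this allele can produce a stain? The tail transformation is consistent with loss of function at the locus, but would occur whether or not any enzyme was made. The known tail bud expression concerns the native RNA, and no early staining of this reporter is described. The apparent decline therefore compares a positive from one assay with a negative from another. A reporter that was undetectable at every stage would give exactly her results.

Early action remains plausible, since vertebral identity is largely assigned around the time the somites form. However, an RNA can act early and still be expressed later, and a constitutive deletion cannot date its action.

She can conclude only that this allele gives no detectable β-galactosidase activity in the E14.5 tail sections examined. Before accepting that Hotair is switched off, I would ask for sensitive in situ hybridisation of the native RNA in wild-type early tail buds and E14.5 tails, processed together, with deletion homozygotes as the negative control.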